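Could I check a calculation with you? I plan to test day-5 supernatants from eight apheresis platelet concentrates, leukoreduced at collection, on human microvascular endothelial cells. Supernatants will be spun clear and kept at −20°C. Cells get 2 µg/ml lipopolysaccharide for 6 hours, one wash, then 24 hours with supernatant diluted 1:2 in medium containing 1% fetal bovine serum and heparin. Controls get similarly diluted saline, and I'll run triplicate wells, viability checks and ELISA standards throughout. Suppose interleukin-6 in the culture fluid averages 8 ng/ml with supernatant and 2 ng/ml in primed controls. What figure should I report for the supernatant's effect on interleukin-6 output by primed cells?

Let's start with what the ELISA sees: all the interleukin-6 in the well, whether the cells made it or we added it with the supernatant. If the cells did not respond at all, we would read 2 ng/ml plus whatever came from the bag. At a 1:2 dilution, the neat supernatant would need 12 ng/ml to explain our gap. Stored concentrates can accumulate nanogram levels when they are rich in leukocytes, but ours were leukoreduced at collection. We would expect roughly tens of picograms per millilitre or less, which is negligible here.

Next, we ask what else differs from saline. The supernatant brings donor plasma, whose proteins support cells in low serum and whose soluble CD14 and lipopolysaccharide-binding protein can help them respond to endotoxin left after one wash. That could contribute appreciably, but it would still be real output caused by adding supernatant. It matters if we want to attribute the effect to platelets or storage, which would need a matched plasma or day-0 comparison. Our viability checks will show whether the saline controls are simply dying.

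So we can report a fourfold interleukin-6 level relative to primed saline controls, an increase of 6 ng/ml or 300% over 24 hours, with the confidence interval calculated across the eight concentrates. We should describe it as the effect of whole day-5 supernatant, and no meaningful subtraction for interleukin-6 carried in from the bag should be needed.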